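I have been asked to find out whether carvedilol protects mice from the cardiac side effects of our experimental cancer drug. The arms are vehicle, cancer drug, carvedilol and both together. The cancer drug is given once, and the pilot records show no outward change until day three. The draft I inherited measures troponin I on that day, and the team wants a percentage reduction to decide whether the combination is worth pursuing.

Before I can calculate protection, I need a rise to protect against. By day three, troponin could be back to baseline even in damaged hearts, making an effective treatment look useless. The rise may come while the mice still look healthy.

I will therefore bleed separate groups from all four arms at about 24 and 48 hours, plus 6–8 hours if numbers stretch, using one technique that avoids cardiac puncture. At each time, I will take D as the drug mean minus the vehicle mean, and C as the combination mean minus the carvedilol mean. The percentage reduction is 100 × (1 − C/D), which I will calculate only where D is clearly above zero. A reduction at 24 hours alone might just be a delay.

I cannot fall back on routine sections, which may look normal despite injury, so I will save heart in glutaraldehyde for electron microscopy.

Whether troponin fades after 36 hours or lasts through 48 varies between labs, and our drug may follow neither pattern. I should check with a drug-only time course first.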